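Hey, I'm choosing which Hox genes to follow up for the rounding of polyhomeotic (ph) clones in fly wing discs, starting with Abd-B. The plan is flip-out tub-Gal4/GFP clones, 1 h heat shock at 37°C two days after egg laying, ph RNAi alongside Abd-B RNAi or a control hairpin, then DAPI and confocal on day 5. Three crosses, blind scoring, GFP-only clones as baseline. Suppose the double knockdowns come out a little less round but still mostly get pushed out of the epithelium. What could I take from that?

Let's follow Abd-B from its gene to the clone we score. The heat shock switches on Gal4, and both hairpins start together. Existing Ph has to decay or be diluted before Abd-B is derepressed, so the Abd-B hairpin gets a head start. The wing epithelium has essentially no Abd-B protein to clear beforehand, and each new transcript is either cut or escapes to be translated.

Could enough escape to keep driving expulsion? RNAi does leak, and derepression can be strong. But the leftover protein would have to sustain nearly full expulsion while being low enough to relax clone shape. That is possible with a weak hairpin, though less likely with a head start and three days of continuous expression. Sharing Gal4 between two hairpins could also weaken the ph knockdown, but our control hairpin carries the same load.

Next, the protein changes adhesion and tension, the clone rounds up, and it stays, bulges out, or dies and is cleared. We only score what remains on day 5. Losing the roundest clones could mimic a mild rescue, but that would need preferential loss in the double knockdown, which we have little reason to expect. Clone counts per disc and full z-stacks would reveal a large imbalance. Meanwhile, loss of Ph also releases Ubx, abd-A and many non-Hox targets, so other routes to expulsion remain open.

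We can therefore take the result as evidence that Abd-B contributes modestly to rounding, while other ph targets probably sustain most of the expulsion. Abd-B stays on our list as a partial contributor, with Ubx and abd-A next, singly and in combination with it. Before making the stronger claim that Abd-B is dispensable for expulsion, we would stain for it and confirm that the expelled double-knockdown clones lack the protein.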